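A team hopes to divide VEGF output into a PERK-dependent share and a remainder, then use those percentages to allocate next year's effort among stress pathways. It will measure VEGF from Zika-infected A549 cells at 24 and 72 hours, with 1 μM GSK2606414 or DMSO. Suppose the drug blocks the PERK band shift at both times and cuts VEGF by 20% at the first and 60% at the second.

Question 1. Would the share due to PERK have tripled?

That does not follow. In these infected cells, the drug spares IRE1α at 24 hours but partially lowers its phosphorylation at 48 and 72 hours. The late percentage includes any consequence of that decrease, which a PERK blot cannot reveal.

Question 2. What must be measured before assigning shares?

The team must blot phospho-IRE1α and total IRE1α with PERK at both times, including time-matched DMSO and mock-infected controls. Using low exposures, it should divide phosphorylated by total IRE1α, normalize to the corresponding DMSO mock, and compare drug with vehicle across three independent repeats. A share belongs to PERK only when PERK is blocked and IRE1α is spared.

Question 3. Which numbers should guide the allocation?

The blots identify the ambiguous time but supply no correction factor for VEGF. Expecting IRE1α to be spared only early, the team should enter 20% as the PERK-dependent share at 24 hours, list 60% as the effect of a treatment lowering phosphorylation of both sensors, and keep both pathways in its plans for late infection.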